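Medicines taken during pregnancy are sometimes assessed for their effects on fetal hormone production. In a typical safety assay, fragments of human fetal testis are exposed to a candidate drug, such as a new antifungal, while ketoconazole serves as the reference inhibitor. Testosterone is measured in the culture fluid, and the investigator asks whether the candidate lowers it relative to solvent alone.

Run such assays in medium without added hCG, reserving 1 IU/mL for a separate stimulation control. Stimulating every culture may compensate for partial enzyme inhibition and make an active compound look harmless. Even second-trimester explants secrete enough on their own when fluid is harvested every 48 hours and combined across 14 days. Trust a negative result only if 1 µM ketoconazole lowers testosterone in tissue from the same donor. Because published experience is mixed, check locally whether hCG weakens that reference response.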